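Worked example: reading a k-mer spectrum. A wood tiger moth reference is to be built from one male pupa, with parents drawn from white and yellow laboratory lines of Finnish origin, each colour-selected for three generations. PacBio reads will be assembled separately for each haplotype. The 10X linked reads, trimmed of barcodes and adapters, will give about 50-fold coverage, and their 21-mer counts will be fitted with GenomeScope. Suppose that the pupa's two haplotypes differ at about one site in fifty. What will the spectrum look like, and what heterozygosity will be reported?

The spectrum will have two main peaks, with the heterozygous one taller, and GenomeScope should report about 2% heterozygosity. The peaks will lie near 25-fold and 50-fold, or roughly 15% lower if the quoted coverage counts bases, alongside a spike of error k-mers at very low counts.

A 21-mer avoids every heterozygous site with probability 0.98²¹, or about 0.65. The remaining 35% of positions each yield two distinct k-mers at half depth. This gives roughly 0.70 heterozygous k-mers for every 0.65 homozygous ones, so the peaks have similar areas, and the narrower half-depth peak stands higher. Because the male is ZZ, no unpaired sex chromosome adds to it.

Could the laboratory breeding mislead us? Selection and crossing may have influenced how different the two haplotypes are, which would matter if we were estimating diversity in wild moths. Here we are measuring one pupa, and its history is already included in the one-in-fifty difference. The fit converts the relative peak sizes back to that rate, giving approximately 2%.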